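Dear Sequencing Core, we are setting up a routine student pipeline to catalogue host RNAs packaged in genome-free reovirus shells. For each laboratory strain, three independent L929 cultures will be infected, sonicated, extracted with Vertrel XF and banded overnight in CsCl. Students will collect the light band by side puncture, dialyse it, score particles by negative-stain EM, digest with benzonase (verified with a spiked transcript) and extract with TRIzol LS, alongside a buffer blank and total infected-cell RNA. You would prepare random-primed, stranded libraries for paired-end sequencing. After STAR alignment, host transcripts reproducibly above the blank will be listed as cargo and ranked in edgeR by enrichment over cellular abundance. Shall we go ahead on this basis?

Calling a transcript cargo requires evidence that it was inside a shell. Free RNA is a limited concern, because it is much denser than empty particles in CsCl and should be removed by benzonase, whose activity is being verified. A few complete virions could enter the light band, but EM will estimate their frequency, and they would contribute mainly viral reads. Reagent contamination is covered by the buffer blank.

Cellular material that accompanies the shells is less well controlled. Empty particles band at roughly 1.30 g/mL, near the density of many proteins and protein-rich complexes. Vertrel removes much of the membrane material, but some aggregates, RNA-binding complexes and possibly endogenous retroviral material from L929 cells may persist. RNA within these can resist benzonase even when a naked spike is completely digested. Scoring shells by EM would not exclude such carriers.

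This matters because empty shells probably contain very little RNA, so slight contamination could dominate a library. The buffer blank contains no cellular material, meaning that almost any carried-over host transcript would exceed it, and would do so reproducibly. Comparison with total cellular RNA offers no rescue, since selective protection and co-purification produce enrichment just as packaging does. Contaminants could even head the ranking.

There is thus a considerable risk of a misleading catalogue, although the actual background cannot be predicted. The pipeline should go ahead with one addition: process equal numbers of mock-infected L929 cells through every step, collecting the same density fraction by refractive index because there may be no visible band, and require candidates to exceed that background per cell equivalent. Transcripts that pass can be listed with moderate confidence as candidate cargo, bearing in mind that a mock cannot reproduce complexes formed only during infection.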